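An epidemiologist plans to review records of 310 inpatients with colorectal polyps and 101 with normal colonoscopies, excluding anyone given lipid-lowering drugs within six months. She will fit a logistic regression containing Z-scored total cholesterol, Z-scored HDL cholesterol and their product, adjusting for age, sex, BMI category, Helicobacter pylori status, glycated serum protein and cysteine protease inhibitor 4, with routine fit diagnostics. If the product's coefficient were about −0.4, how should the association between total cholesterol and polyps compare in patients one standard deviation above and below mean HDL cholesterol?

With both lipids standardized, the change in log odds of polyps per standard deviation of total cholesterol is b − 0.4 × Z, where b is the total cholesterol coefficient and Z is the HDL score. The slope is therefore b − 0.4 at one standard deviation above mean HDL and b + 0.4 at one below, a difference of 0.8.

One concern is whether the smaller outcome group runs out of information. The 101 controls must support about ten or eleven coefficients, or roughly nine to ten controls each, which is workable. With 411 patients and about 75% cases, the standard error for a predictor of unit variance is roughly 1/√(411 × 0.75 × 0.25), or 0.11, rising to perhaps 0.13 after adjustment. A coefficient of −0.4 is about three times that, whereas small-sample inflation should amount to only a few hundredths.

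Another concern is that HDL is part of total cholesterol. However, it contributes only about a quarter of the total, and their correlation is usually modest. A correlation of 0.3 would inflate the variance of their coefficients by about 10%, while serious instability would require something near 0.9. Patients one standard deviation either side of mean HDL should also be well represented, so neither concern changes the reading.

The association between total cholesterol and polyps should thus be less positive at high HDL. The odds ratio per standard deviation of total cholesterol there is exp(−0.8), or about 0.45 times that at low HDL, with a rough 95% interval of 0.27 to 0.75. Whether the association weakens, disappears or reverses depends on b. For example, if b were 0.4, the odds ratio would be about 2.2 at low HDL and 1.0 at high HDL.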